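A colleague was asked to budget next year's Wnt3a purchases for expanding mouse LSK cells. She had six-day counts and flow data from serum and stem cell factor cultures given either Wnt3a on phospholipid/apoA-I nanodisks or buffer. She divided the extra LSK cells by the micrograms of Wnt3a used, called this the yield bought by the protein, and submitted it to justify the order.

The budget may credit expensive protein with cells that the carrier would supply anyway. Unloaded disks can increase both total and LSK numbers, even with no detectable β-catenin response. Evidence for this is limited, so before ordering, she should run buffer, empty disks and loaded disks together across several sorts, matching disk composition, dose, detergent and feeding. She should multiply viable counts by their LSK fractions, then use loaded minus empty as the cells bought by Wnt3a. If empty disks alone meet the required yield, she should cost that option too.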